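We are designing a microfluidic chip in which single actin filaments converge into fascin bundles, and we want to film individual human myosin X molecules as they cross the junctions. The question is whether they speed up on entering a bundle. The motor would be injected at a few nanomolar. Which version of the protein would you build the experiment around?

Start with full-length myosin X carrying N-terminal monomeric mWasabi. Weak dimerization and autoinhibition make a zipper seem necessary, but in ordinary TIRF chambers the intact human motor walks on both tracks without a zipper or cargo.

Dilute a roughly 10 µM stock to 7 nM just before injection, using pH 7.0 motility buffer with 50 mM KCl, 0.5 µM calmodulin and 1 mM ATP, and image at 30 °C. Performance after long delivery delays is unproven, so keep the inlet short. Confirm runs in a plain chamber, then take the same protein onto the chip.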